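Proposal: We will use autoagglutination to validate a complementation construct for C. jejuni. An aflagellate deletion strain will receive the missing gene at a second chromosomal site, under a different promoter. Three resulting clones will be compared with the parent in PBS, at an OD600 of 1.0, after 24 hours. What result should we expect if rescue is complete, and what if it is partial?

Review: Possibly the same result. Full recovery is being inferred from an outcome that may need only partial recovery, and once such an outcome tops out, further activity goes unrecorded. Platelets whose pulling force is roughly halved still spread into normal shapes, probably because shape asks little of their motors.

Here the new promoter might restore only some flagella, yet enough to clear PBS. I suspect that a mediocre construct would then be certified as fully effective.

Partial flagellar defects in this species can be invisible in PBS and in plain Mueller-Hinton broth, while showing in broth with 0.002% Tween-20. The evidence concerns one gene, and the mechanism is untested, so please pilot the three side by side. Supplement each 5 mL detergent tube with 10 µL of 1% stock, and retain the 24-hour reading. A partial rescue should then fall between parent and deletion strain. Count flagella by electron microscopy before describing any rescue as complete.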